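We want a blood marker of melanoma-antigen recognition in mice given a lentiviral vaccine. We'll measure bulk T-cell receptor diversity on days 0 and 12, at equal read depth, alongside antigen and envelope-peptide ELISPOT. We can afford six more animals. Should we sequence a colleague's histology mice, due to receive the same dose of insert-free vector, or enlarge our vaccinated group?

**Best answer:** Uneven sampling is the usual worry with diversity, but your depths match. What concerns me is comparing a whole injection with none, since one ingredient then collects credit for whatever its packaging does. Similarly, calcium can seem to regulate a transporter in lipid vesicles when magnesium serves equally well, probably because either stabilises the membrane.

Your particles and producer-cell residues probably expand T cells too, so your marker might merely report vector exposure.

Take your colleague's mice, provided that production, route and schedule also match. Empty vector can cut diversity roughly tenfold, about as much as vaccine, even when ELISPOT overwhelmingly favours the antigen. Sequence both groups on both days and credit the antigen only with the excess change. Also compare clones above 1% and V/J segment usage, which may make better markers.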